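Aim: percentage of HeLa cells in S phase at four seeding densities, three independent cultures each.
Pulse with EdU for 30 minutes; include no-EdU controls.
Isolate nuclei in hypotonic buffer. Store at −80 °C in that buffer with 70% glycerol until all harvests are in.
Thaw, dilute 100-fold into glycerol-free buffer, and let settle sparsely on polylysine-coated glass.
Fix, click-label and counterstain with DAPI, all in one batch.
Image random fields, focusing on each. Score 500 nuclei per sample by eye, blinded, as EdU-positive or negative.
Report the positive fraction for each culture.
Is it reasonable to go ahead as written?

The readout is whether each nucleus incorporated EdU during a thirty-minute pulse, and that label is covalently built into DNA before isolation begins. Storing unfixed nuclei could let soluble proteins leak or alter their shape, but neither would erase it. Concentrated glycerol protects against ice damage, and the nuclei only need to remain recognisable and countable.

Glycerol carryover is the next thing I wonder about, since a 70% solution is dense and viscous enough to hinder settling. A hundredfold dilution leaves 0.7%, however, which behaves almost like plain buffer, and fixation and washing will reduce it further before the click reaction. The dilution also thins the suspension, but a sparse preparation is intended and 500 nuclei is a tiny share of an ordinary HeLa culture.

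Could the preparation select by cell cycle stage? Larger nuclei settle somewhat faster, but polylysine binds by charge, and I see no reason to expect a strong preference for replicating nuclei. Cells in mitosis lack an intact envelope and will largely drop out of the denominator. They are normally only a few percent of an unsynchronised HeLa culture, so the positive fraction would rise by perhaps a point or two, and differences between densities would shift by less. That does not justify a different method.

As for scoring, a pulse of this length normally separates replicating HeLa nuclei clearly from the rest, and the no-EdU controls show what background looks like. Any swelling or flattening would matter more for intensity measurements than for a yes-or-no call. Sparse nuclei avoid overlap, refocusing protects dim positives, and random fields, blinding and one staining batch cover the main routes to bias. Counting 500 gives a sampling standard error of about two percentage points per culture, and reporting each culture separately keeps the three replicates as the units of comparison.

None of these concerns threatens the measurement being sought, so it is reasonable to go ahead as written.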